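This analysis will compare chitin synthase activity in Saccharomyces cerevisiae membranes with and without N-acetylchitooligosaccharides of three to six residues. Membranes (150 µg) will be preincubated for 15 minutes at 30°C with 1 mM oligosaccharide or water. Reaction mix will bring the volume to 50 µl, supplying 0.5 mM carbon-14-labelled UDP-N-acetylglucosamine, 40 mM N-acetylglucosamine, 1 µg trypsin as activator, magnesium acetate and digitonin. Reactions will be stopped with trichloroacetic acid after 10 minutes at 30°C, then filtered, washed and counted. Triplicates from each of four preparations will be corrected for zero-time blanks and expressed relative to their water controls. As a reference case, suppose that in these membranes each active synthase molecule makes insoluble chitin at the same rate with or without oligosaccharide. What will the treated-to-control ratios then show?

Trypsin is present throughout the reaction, and it can both activate chitin synthase and, with enough exposure, destroy it. An oligosaccharide that shielded the enzyme could therefore raise the counts without changing the rate per active molecule. For that to give even a 1.5-fold stimulation, however, controls would have to lose about a third of their activity, averaged over the assay, and the oligosaccharide would have to prevent all of that loss. This is unlikely with 1 µg of trypsin per 150 µg of membranes for only 10 minutes at 30°C, which is a mild activating treatment. The preincubation contains no trypsin, and both sets of tubes receive the same substrate and 40 mM N-acetylglucosamine, so any stabilisation by those ligands is shared.

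Treated and control tubes should thus contain essentially the same amount of active enzyme and give the same blank-corrected counts. The ratios will be close to 1 for every chain length from three to six residues, with scatter judged across the four preparations after averaging each set of triplicates.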